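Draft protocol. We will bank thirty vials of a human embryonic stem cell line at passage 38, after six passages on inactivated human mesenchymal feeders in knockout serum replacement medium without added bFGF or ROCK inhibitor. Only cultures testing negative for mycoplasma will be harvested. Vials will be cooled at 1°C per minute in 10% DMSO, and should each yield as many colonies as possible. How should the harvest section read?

Comments. Banking a hidden infection is the usual fear, but the draft already screens for mycoplasma.

The blank section is likely to be filled with a rule from a different culture system. Such rules reflect the surroundings in which they arose, and one that protects each piece of a culture needn't maximise total recovery, which also depends on the number of pieces.

Here the rule is to freeze clumps, and following it could leave you with thirty sparse vials. On these feeders without added bFGF, Accutase single cells give more colonies after thawing than collagenase clumps, even without ROCK inhibitor. Probably their numbers outweigh their losses, and DMSO reaches them more evenly. Added bFGF suppresses their recovery. The evidence is too thin to promise a particular gain, so begin with a pilot:

1. Rinse with PBS and add 1 ml of Accutase per well of a six-well plate. Incubate at 37°C until colonies disperse readily, trying nine minutes first.
2. Pipette gently to single cells, add 4 ml of medium, strain, count, and spin for five minutes at 200 × g.
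3. Freeze one well per vial, alongside matched wells harvested as clumps.
4. Thaw each into triplicate wells of fresh mesenchymal feeders, with no added bFGF throughout.
5. Around day 12, compare undifferentiated, alkaline phosphatase-positive colonies per harvested well. Confirm markers and karyotype, then bank by the better method.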